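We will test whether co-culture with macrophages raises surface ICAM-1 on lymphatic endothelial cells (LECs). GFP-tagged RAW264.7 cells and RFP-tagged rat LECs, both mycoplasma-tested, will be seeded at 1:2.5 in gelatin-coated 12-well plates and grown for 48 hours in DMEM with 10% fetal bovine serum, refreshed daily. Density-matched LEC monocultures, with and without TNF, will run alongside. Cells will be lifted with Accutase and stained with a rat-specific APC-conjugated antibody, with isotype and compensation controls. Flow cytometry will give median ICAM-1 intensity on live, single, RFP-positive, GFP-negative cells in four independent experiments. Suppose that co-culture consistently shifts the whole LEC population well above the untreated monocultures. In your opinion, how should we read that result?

A shift across the whole LEC population would be hard to explain through macrophage contamination of the gate. Singlet gating, GFP exclusion and a rat-specific antibody all argue against it. Antibody binding to Fc receptors mainly concerns the excluded macrophages, and Accutase treatment is shared across conditions. Daily feeding also limits nutrient depletion. The increase in surface ICAM-1 would therefore probably be real.

Its cause is less clear. Co-culture experiments ordinarily assume that the partner cells exchange signals without infecting one another. RAW264.7 came from a tumour induced with Abelson murine leukaemia virus, and stocks can release replication-competent murine leukaemia virus, including ecotropic virus. Human cells resist ecotropic entry, but rat cells generally carry a functional version of its receptor, CAT-1. Dividing rat LECs could therefore become infected within 48 hours, and either infection or sensing of viral particles might alter ICAM-1. Mycoplasma testing would not detect this, and the TNF control shows only that the LECs can respond.

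Ordinary macrophage signalling remains a strong explanation, since mouse TNF acts on rat cells and these retroviruses often provoke little inflammation. However, a uniform shift cannot separate the possibilities. Virus released continuously could reach the whole well, and a few infected cells could stimulate their neighbours. Filtered conditioned medium or a transwell would not settle the matter, because virions pass through along with cytokines.

The result should be read, with good confidence, as showing that co-culture with RAW264.7 raises LEC surface ICAM-1, with a credible but unquantified risk that retrovirus contributes. Before the effect is attributed to macrophages generally, the one worthwhile precaution is to repeat the comparison with primary macrophages free of infectious murine leukaemia virus, ideally from rat. A similar shift there would make the broader interpretation much safer.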